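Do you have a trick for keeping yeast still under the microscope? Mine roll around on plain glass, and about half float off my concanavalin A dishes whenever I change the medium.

Concanavalin A usually holds well, so I'd first suspect a tired stock or medium competing for binding. Sugars and the mannans in YPD occupy the lectin, so grow cells in synthetic medium and attach them after a quick wash.

- Make ConA at 1 to 2 mg/mL in water, adding 1 mM each of calcium chloride and manganese chloride, since it needs both metals. Freeze single-use aliquots.
- Clean the glass with a plasma cleaner, or with 1 M NaOH for 15 minutes followed by thorough rinsing. Coat for 20 to 30 minutes, rinse with water and use it that day.
- Let log-phase cells at an OD600 of about 0.3 settle for 10 to 15 minutes, then rinse off loose ones before choosing fields. If attachment is still poor, bind them briefly without glucose and allow 30 minutes to recover in full medium.
- Exchange medium slowly at the dish wall, always leaving the glass covered, because a passing meniscus strips cells off. Four exchanges of three quarters of the volume replace over 99%.

For imaging without medium changes, put 2 µL of cells on a 2% agarose pad made in synthetic medium and add a coverslip. For rapid switches or movies over several generations, borrow a microfluidic system such as CellASIC, which also traps the daughters.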